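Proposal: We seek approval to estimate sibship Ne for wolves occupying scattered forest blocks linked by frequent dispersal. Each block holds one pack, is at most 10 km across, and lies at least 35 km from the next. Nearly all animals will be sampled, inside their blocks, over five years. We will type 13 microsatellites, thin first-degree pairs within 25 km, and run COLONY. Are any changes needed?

Review: Pooling years often raises fears of mixing generations, but five years is about one generation for wolves.

I looked harder at the exclusion radius, because a rule that extends past one group can strip useful observations from the next. Where wolf territories adjoin, a 25 km radius can give an Ne over a third lower than a territory-sized one. Whatever the unknown mechanism, it requires the larger radius to remove additional animals. Here it can't. Any two samples are either within 10 km of each other or at least 35 km apart, so cutoffs of 10 and 25 km select exactly the same pairs, and COLONY receives the same data.

The thinning is already confined to single packs. Proceed as written.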